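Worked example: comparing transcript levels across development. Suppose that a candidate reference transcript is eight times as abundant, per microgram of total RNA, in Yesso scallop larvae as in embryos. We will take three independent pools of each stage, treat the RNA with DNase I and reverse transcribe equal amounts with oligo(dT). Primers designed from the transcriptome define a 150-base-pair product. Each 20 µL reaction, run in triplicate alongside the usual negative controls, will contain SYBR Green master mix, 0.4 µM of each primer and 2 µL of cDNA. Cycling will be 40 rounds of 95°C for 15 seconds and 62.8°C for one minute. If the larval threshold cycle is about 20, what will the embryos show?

The arithmetic rests on each cycle roughly doubling the product, so an eightfold difference in template corresponds to three cycles. That calculation was established on clean, well-matched templates, and it assumes that both samples convert to cDNA similarly and that the fluorescence comes from the intended product. It is worth asking whether scallop embryos meet those conditions.

Oligo(dT) relies on a poly(A) tail, and early embryos can store maternal messages with shortened tails. If this transcript were primed only half as well in embryos, you would see one extra cycle. However, oligo(dT) needs only a short stretch of adenines, so much of the transcript would have to be almost tailless, and nothing here points to that. A random-primed comparison would resolve it if the gap proved unexpectedly wide.

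SYBR Green also reports primer dimers and off-target products, which could make the embryos cross threshold early. To shift the result by even half a cycle, these would have to add roughly 40% to the true signal. With 0.4 µM primers, annealing at 62.8°C and a target abundant enough to appear in the low twenties, that is unlikely. Dimers generally emerge in the thirties, roughly a hundredfold or more below your signal, and your negative controls and a melt curve would reveal them.

You should expect the embryos to show a threshold cycle of about 23, three cycles later than the larvae. At 90% efficiency, it would be about 23.2. That difference also makes this transcript a poor reference across these stages, because normalising to it would make an unchanged gene appear eight times lower in larvae.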